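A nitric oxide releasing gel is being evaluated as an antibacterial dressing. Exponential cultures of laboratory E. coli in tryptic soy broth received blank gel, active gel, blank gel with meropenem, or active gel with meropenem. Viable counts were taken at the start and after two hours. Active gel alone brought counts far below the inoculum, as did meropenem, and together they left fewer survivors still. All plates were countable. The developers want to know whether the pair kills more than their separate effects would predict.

The expected count follows from treating each agent as a multiplier. Define S = final CFU / initial CFU, and call its four values S0 for blank gel, SN for active gel, SM for meropenem and SNM for both.

Relative to the blank, active gel multiplies the count by SN/S0, and meropenem multiplies it by SM/S0. Independent effects multiply, so expected survival is SN × SM / S0. Extra killing is therefore E = log10[(SN × SM) / (S0 × SNM)].

Could the broth make this reading misleading? That concern arises when a nonlethal dose of nitric oxide fails to protect enteric cells from a β-lactam. Rich medium apparently helps them maintain proton motive force, and the same dose should then be retested in minimal glucose. Here, however, the active gel kills by itself. At such exposures the tolerance test does not apply, and the agents may reinforce each other.

Go ahead and calculate E for each independent culture, then its mean and confidence interval. An interval wholly above zero supports killing beyond independence at these doses in tryptic soy broth.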